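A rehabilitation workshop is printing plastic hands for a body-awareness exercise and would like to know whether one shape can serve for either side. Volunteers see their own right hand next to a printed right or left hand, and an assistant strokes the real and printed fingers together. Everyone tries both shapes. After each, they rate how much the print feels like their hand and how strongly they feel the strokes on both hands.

The analysis follows from what drives each rating. Ownership depends partly on anatomical match. With the real hand visible, synchronous stroking can duplicate touch even without that match. Each person's matching-minus-mismatched differences are therefore approximately

O = Δ + e₁ for ownership, and T = e₂ for touch,

where Δ is the true ownership drop. Suppose both errors have standard deviation σ and correlation ρ.

Ownership alone has the standardized effect dz = Δ/σ. The obvious summary, (O + T)/2, has mean Δ/2 and standard deviation σ√((1 + ρ)/2), giving

pooled dz = (Δ/σ)/√(2(1 + ρ)).

Required sample size scales roughly with 1/dz². Averaging thus demands about twice as many volunteers when ρ = 0, and three times as many when ρ = 0.5. The shapes could easily look interchangeable when they are not.

Test ownership alone, using t = mean(O)/(SD(O)/√n) with n − 1 degrees of freedom, and report touch separately. To establish that the ratings respond differently, test O − T against zero.

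The assumption that T averages zero has limited support. Check it for your prints with an equivalence test against bounds chosen beforehand.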